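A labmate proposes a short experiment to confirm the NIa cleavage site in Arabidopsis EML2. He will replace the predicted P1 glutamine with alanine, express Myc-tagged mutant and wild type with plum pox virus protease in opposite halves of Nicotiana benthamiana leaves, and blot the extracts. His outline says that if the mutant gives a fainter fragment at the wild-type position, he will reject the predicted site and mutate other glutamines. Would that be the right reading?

No, that band would not rule out his site. EML2 with alanine at P1 is still cleaved by plum pox protease in leaves, at reduced efficiency, and its fragments are about the usual size. The enzyme may shift one residue upstream or may keep cutting the same bond, and his gel cannot tell which.

I would add an inactive protease partner for each substrate and a second tag at the other end, in case one fragment accumulates poorly. If the mutant's fragments match wild type in approximate size and require active enzyme, he should conclude that the substitution failed to block cleavage, however much intact protein remains.

His next construct should have alanine at both P2 and P1 of that same site. He should copy the long-isoform double mutant in pBINplus, which shows no detectable cleavage with turnip mosaic protease, though he cannot assume the same for plum pox protease. I recommend retesting with that construct beside matched wild type before he touches any other glutamine.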